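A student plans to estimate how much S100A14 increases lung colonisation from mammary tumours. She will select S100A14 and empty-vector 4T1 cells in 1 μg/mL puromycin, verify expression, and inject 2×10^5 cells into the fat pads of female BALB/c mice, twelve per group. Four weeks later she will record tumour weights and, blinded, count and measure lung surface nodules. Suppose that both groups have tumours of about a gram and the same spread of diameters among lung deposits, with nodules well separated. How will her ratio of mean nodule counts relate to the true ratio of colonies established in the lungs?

I want to follow a tumour cell all the way to the tally sheet. It leaves the fat pad, enters the circulation, and either dies, lodges elsewhere or settles in the lung. Losses up to that point are part of the biology being compared, so they affect the true colony number and the count alike. Once established, a colony can be missed because it is too small, lies too deep or has merged with a neighbour. The ratio survives these losses provided that both groups lose a similar fraction.

My first concern is growth. If S100A14 made cells proliferate faster, more colonies would cross the visibility threshold by four weeks, and she would count more without more having been founded. Larger primaries could also shed more cells. But an advantage big enough to reveal many extra colonies should shift the lung deposits towards larger diameters, and their sizes match, as do the tumour weights. An excess of tiny, invisible foci in just one group remains conceivable, but nothing here suggests it.

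Next I consider the colonies left inside the lung. Surface counting misses these, so the absolute numbers will be too low. To distort the ratio, however, S100A14 would have to change substantially where colonies sit relative to the pleura. With the same parental line, route of spread and deposit sizes, I expect about the same fraction to show at the surface. Finally, merging would compress the count in the more heavily affected group, but these nodules are well separated.

I therefore expect her ratio of mean counts to approximate the true ratio of established colonies, within sampling error, because the shared undercount cancels. Twice as many nodules would mean roughly twice as many colonies. That measures overall colonisation from the mammary tumour, without identifying whether escape, survival in transit or establishment was the step affected.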